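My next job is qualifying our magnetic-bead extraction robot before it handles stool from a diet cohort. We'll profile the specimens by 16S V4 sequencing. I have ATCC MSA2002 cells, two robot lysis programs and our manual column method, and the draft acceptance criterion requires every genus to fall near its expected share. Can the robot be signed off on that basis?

That criterion could fail all three methods without telling me much about the robot. Excess *Bacillus* is a known V4 result for MSA2002, though I can't assume every lot has it. About 6% can become upwards of 30%, and the surplus appears across methods that recover Zymo's whole-cell mock tolerably well.

I'll add the Zymo cells and run each mock twice through each method, for twelve extractions. My targets will be the lot certificates' proportions adjusted for 16S copies.

The deciding question is who shares a mismatch. If only the robot produces it, it counts against the robot. If the columns and both programs produce the same gross distortion of one mock, I'll put that in the qualification record and rank on the other. Otherwise both mocks count.

I won't soften the lysis just to lower *Bacillus*, especially as Zymo's Gram-positive genera already tend to read low. I will chase any absent genus.

I'll rewrite the criterion today, giving provisional approval to the better robot program if it matches or beats the columns on the mocks I retain.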